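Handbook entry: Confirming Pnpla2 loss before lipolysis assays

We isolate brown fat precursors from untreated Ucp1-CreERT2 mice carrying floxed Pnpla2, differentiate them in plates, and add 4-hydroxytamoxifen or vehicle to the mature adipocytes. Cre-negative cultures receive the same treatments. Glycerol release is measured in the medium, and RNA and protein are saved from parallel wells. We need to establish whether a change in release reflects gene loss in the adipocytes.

Most people would start with qPCR on the cultures, and that is the right choice.

1. Confirm where induction happened. In tamoxifen-treated mice, this driver can also recombine in some choroid plexus cells, complicating whole-body results. Here induction and measurement both happen in a dish, so no organ survey is needed.
2. Compare treated and vehicle wells using primers within the floxed region, because other parts of the transcript may persist.
3. Blot for the protein, because it can outlast its mRNA.
4. Compare glycerol release with the treated Cre-negative wells to separate deletion from drug effects.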